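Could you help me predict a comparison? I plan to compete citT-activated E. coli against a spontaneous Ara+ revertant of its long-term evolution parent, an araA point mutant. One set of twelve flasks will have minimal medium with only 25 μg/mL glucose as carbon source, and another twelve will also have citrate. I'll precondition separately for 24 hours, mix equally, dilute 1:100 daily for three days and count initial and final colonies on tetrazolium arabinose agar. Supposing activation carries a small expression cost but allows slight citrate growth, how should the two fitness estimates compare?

The citT-activated strain should have higher relative fitness with citrate than without it. In glucose alone, expect a value slightly below 1. With citrate, expect it to rise, passing 1 if the extra growth more than repays the expression cost.

Without citrate, the cells pay to make a transporter that brings them no food. With it, they can keep growing a little after the glucose runs out, while the parent cannot use citrate aerobically. Since 25 μg/mL glucose supports only a small population, even slight citrate use can be a noticeable share of each day's growth, and the advantage compounds over your three cycles, or roughly 20 generations.

Could the Ara+ marker, or a mutation picked up with it, account for the difference? Reversion of the araA point mutation is ordinarily close to neutral in this medium, which contains no arabinose, and a single selection step rarely brings along another mutation that affects fitness. You also use the same revertant in both sets, so any general advantage or handicap would shift both estimates together. It would need a citrate-specific effect to change the comparison, and there is no reason to expect one.

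Calculate each flask's fitness as the ratio of the two strains' log net growth, including the dilutions, with red colonies as the activated strain and pale ones as the revertant. The gap between the two means estimates the benefit of citrate access.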